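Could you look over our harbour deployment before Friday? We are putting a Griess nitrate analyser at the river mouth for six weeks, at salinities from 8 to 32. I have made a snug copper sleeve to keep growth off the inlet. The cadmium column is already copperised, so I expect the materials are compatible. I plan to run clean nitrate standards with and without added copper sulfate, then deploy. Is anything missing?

Swap the sleeve for plastic and schedule filter changes. Copper there could cost you 20–90% of your signal, and both checks would miss it. Estuarine thiols and chloride apparently stabilise Cu(I), which destroys the diazonium intermediate. Your spike supplies only Cu(II), while the column's coating should remain metallic.

To evaluate the sleeve, draw fresh harbour water across your salinity range through sleeved and all-plastic inlets, matching deployment standing times. Compare 100 × (sleeved/plastic − 1) with replicate scatter. Repeat with nitrate in artificial seawater containing 8 mg/L glutathione, and reject the sleeve if either reads low.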